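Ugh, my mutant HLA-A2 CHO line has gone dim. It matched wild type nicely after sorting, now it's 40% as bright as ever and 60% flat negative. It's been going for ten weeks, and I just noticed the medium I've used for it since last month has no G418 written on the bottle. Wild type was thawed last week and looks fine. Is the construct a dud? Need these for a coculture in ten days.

The construct is very probably fine. It matched wild type after sorting, and 40% of the cells are still fully bright, so the mutant can fold and reach the surface. A folding defect would usually make the whole population dim. Most likely, cells that lost or silenced the transgene have taken over during ten weeks of culture, helped by the missing G418. Your freshly thawed wild type hasn't had time to drift.

If you froze a vial soon after sorting, thaw it today, let it recover overnight, and add G418 at your original selection concentration. That also gives you a better passage match to wild type. Book a sort for the next two or three days as well, as your main route if there is no vial. Gate on wild type brightness and collect a few hundred thousand cells, which should give you several million within a week.

Put the current culture into fresh selective medium now, but don't rely on that alone. G418 can take a week or more to work, and cells can retain resistance while silencing A2. A well of parental CHO alongside will confirm that the drug kills. If you can't get a sorter slot, enrich with PE-conjugated anti-A2 and anti-PE magnetic beads. There isn't time for single-cell cloning.

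The other possibility is carryover of parental CHO, which has the same fix. Ask whoever made the medium whether G418 went in, because if it did, the negatives are resistant and you will need the thaw or the sort. I'd only suspect that the mutant burdens the cells if it repeatedly drops out under selection while wild type holds.

Stain both lines side by side about three days before the coculture and again on the day, aiming for over 90 to 95% positive with similar median fluorescence. Wash out the G418 before adding T cells. Freeze several vials of the recovered line, and go back to them every four to six weeks.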